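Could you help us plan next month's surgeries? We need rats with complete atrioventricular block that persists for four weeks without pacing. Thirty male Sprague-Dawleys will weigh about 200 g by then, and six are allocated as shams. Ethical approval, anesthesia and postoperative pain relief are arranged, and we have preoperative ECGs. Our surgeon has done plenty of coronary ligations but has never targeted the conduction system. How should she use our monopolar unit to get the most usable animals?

The biggest gain will come from keeping the electrode on the surface and choosing the right diameter. She may be tempted to needle the node, but a live needle grips the myocardium and tears it as it comes out, often fatally. A thicker needle may give more immediate block without solving the bleeding. A broad blunt tip is also dangerous: at 2 mm, expect to lose most animals through aortic contact.

1. Make the electrode from about 3 cm of straight 0.8 mm wire. Polish the working end completely smooth and round, and secure the wire to the pencil using insulating tape.
2. Perform a right thoracotomy in the third intercostal space. Use a pointed cotton swab for auricular retraction, as stitches and forceps may slip or injure it.
3. Identify the fat pad lying between the right auricle and aortic root. Gently seat the tip on the myocardium between that pad and the aorta, leaving the surface unbroken and the aorta untouched.
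4. Select coagulation and give either 25 W for 3 seconds or 20 W for 5 seconds. For shams, position the tip without power.
5. Check that P waves have dissociated from a slow, steady ventricular rhythm. Allow one minute, and repeat only once if block is absent.
6. Keep each rat under close observation through the first two hours, the main window for deaths and recovery of conduction.
7. Obtain five minutes of ECG on days 7, 14 and 28. Expect ejection fraction to fall, and use trichrome staining to assess nodal scarring against the shams.

This approach rests on limited experience, and reports elsewhere are mixed, with needles working in some hands. Test it on your generator with a small first batch, dividing the number in lasting block by all rats that underwent ablation. Any hemorrhage should prompt a look at diameter, polish and distance from the aorta. The 0.8 mm size may not be optimal, spot ECGs cannot rule out occasional conduction, and persistence after day 28 is unknown.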